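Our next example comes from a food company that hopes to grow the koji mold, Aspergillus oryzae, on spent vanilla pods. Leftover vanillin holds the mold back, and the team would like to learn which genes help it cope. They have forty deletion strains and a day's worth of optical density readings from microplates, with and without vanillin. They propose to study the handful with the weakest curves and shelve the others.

Would you sign off on that? I would first ask to see all forty on agar. We know from Neurospora and furfural that a mutant can look perfectly ordinary in a well and yet do badly as a colony. Perhaps the reader mainly sees the start of growth, while a colony has to keep extending. That explanation is unproven, and the examples are few. For koji and vanillin, you have to run the two formats side by side to know.

Begin with the parent, and find a moderate and a severe dose in each format. Keep both, since a mutant may give itself away at only one. Vanillin needs its own dilution series, with matched solvent controls. Settle on one carbon source, too, because changing the food can change the tolerance.

Now spot equal inocula, with and without vanillin, three independent times, always beside the parent. Mark the radius over several days. If nothing grows at first, be patient. Write down the waiting time, and take your slope after it ends. Divide treated slope by untreated slope, then divide the mutant's answer by the parent's. Suppose the mutant keeps a quarter of its speed and the parent keeps half. You get 0.5, and anything under one suggests sensitivity beyond general feebleness.

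Meanwhile, read your wells every quarter hour for roughly twenty hours, taking off matched blanks and starting values. Ask two questions. How much later does growth appear with vanillin? And what is one minus the treated-to-untreated endpoint ratio? Curve area would muddle those answers together.

Who stays? Every strain that repeatedly does worse than the parent's normal range, on any score, in either format. Put its gene back and look for rescue where you saw the defect. Count germinated spores at four and six hours, try expressing the gene constitutively, and finish by testing on the pods themselves.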